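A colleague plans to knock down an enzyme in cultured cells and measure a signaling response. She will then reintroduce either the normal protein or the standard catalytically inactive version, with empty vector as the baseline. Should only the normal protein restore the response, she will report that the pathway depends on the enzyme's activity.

Two mutants that both look inactive can give opposite rescue results. In RNase L-depleted prostate cancer cells, activator-contact mutant Y312A restores suppression of androgen signaling, whereas nuclease-dead R667A doesn't. This rests on one mutant and may not generalize, but she should add a variant disabled another way, measure expression and activity in her own cells, and try a catalytic-domain deletion in knockouts. If all the mutants fail, dependence remains her working hypothesis. If both a mutant without detectable activity and the deletion rescue, she should report that catalysis is unnecessary for this response.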